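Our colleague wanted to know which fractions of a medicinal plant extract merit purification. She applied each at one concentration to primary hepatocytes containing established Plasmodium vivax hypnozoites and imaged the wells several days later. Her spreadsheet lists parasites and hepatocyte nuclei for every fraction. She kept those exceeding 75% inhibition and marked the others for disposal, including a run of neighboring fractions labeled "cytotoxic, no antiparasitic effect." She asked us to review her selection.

Retest every fraction that removed roughly 20% or more of the nuclei at tenfold and hundredfold dilutions, even if its parasite count never fell. Her label claims more than those wells can show.

Imaging records whether parasites have been cleared, and injured hepatocytes often seem unable to clear them. As concentration rises, counts can drop and then return. A fraction rich in a selective ingredient could therefore be sitting in her discard pile.

For each dilution, she should count nuclei and compute 100 × (vehicle − test)/(vehicle − positive control), using 200 nM nigericin as the control. Promising fractions then need a duplicate threefold series of about twelve doses. She should locate 20% nuclei loss and fit the curve without the toxic, rebounding points, while still plotting them.

Only repeatable inhibition with intact nuclei justifies purification. This also applies to her current picks, since even 15–20% host loss can accompany nonspecific reductions.

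Most toxic fractions will probably stay uninteresting. The recovery rate is unknown, so she should record her own.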